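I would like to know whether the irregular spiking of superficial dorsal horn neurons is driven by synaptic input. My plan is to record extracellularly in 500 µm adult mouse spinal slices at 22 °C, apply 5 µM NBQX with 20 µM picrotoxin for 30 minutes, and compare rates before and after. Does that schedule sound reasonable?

Yes, it does. Exposure time becomes a trap in these slices with ZD7288, which at 10 µM can require well over an hour to suppress Ih, making early claims of resistance unsafe. You are using synaptic blockers, and they do their job within 30 minutes in the same preparation.

Take five minutes of baseline, apply the pair, and measure again over minutes 25–30. Count a fall to 20% of baseline or below as inhibition, and expect it in most irregular units. Go ahead with your half-hour application.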